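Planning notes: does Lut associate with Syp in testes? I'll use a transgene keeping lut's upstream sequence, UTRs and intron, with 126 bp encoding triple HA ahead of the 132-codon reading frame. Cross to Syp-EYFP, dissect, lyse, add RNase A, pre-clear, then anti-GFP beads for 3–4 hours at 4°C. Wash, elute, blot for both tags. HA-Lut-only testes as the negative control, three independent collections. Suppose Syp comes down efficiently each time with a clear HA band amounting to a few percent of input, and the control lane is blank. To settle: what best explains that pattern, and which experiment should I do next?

Made under its own regulatory sequences, HA-Lut should appear in roughly the right cells at the right time, carrying 42 extra residues on its 132. That could disturb folding or cover a binding surface, but triple HA is a flexible appendage, and its relative length says little about damage. Such damage would also more readily abolish binding than create it. A tagged protein that aggregated or stuck to beads should appear in the HA-Lut-only lane, which is blank.

At lysis, Lut is diluted, exposed RNA is digested, and complexes then have three to four cold hours in which to dissociate. Lut could meet Syp for the first time in the lysate, but dilution and washing generally favor loss, so repeatedly retaining a few percent of input is respectable. RNase A makes a long RNA tether unlikely, although a short protected stretch could survive. Lut also encounters EYFP, which the control lacks, but there is no particular reason to expect enough affinity for it to survive washing.

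The best explanation is that Lut and Syp associate in a testis complex that withstands RNase treatment, either directly or through another protein. The next experiment is the reciprocal pull-down, using anti-HA on RNase-treated HA-Lut testes and blotting for endogenous Syp, with testes lacking HA-Lut as the control. Recovery of untagged Syp would confirm the association independently of EYFP. Purified proteins would be needed afterwards only to establish direct contact.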